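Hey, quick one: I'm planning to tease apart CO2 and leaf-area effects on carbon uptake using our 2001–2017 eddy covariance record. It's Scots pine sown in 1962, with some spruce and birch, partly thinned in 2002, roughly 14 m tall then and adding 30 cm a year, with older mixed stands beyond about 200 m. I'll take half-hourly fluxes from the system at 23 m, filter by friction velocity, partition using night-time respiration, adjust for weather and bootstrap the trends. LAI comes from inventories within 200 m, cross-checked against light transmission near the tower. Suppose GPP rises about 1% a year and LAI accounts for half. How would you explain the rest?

We have about 8% to explain over sixteen years. CO2 rose from roughly 371 to 406 ppm, which might give 3–6% more GPP. But calling the remainder CO2 assumes the tower saw the same forest throughout.

Let's draw the canopy growing from 14 to 19 m. With displacement height around 70% of tree height, our effective sensor height drops from 13 to 10 m, and the footprint contracts substantially. Early fluxes include more of the older mixed stands, while late fluxes come more from the pine. Our LAI describes a fixed circle, and the light check only validates it locally.

Is that big enough? If the outer stands' share falls by roughly 15 percentage points and their GPP differs by 20%, we get a 3% apparent change, comparable to the CO2 effect. It inflates the trend if they are less productive and masks it otherwise. Neither weather adjustment nor bootstrapping removes this drift. Starting near the thinning could also add recovery that LAI misses.

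We should read the rest as probably part CO2, mixed with a changing source area and stand recovery, which subtraction cannot separate. Let's model footprints with yearly canopy heights, weight LAI accordingly, and refit for sectors and conditions dominated by the pine throughout, with and without the early years. Then we can compare the surviving residual with the expected CO2 response.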